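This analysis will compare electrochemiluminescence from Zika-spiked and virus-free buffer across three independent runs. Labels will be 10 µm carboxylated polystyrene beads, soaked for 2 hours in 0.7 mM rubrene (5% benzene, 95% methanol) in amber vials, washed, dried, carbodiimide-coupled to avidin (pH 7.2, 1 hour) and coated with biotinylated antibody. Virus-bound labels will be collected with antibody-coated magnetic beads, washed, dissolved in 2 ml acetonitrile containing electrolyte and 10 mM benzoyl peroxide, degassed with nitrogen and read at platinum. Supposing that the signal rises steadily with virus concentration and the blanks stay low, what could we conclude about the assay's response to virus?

Your signal depends on rubrene staying in the beads during the aqueous steps and coming out at the end, so I'd consider that first. Rubrene is extremely insoluble in water, which makes substantial leakage during coupling and washing unlikely. Loading from mostly methanol may be shallow, some dye may oxidise, and acetonitrile may extract the beads more than truly dissolve them. However, those losses should affect a given batch about equally at every virus concentration. They could cost you sensitivity, but they wouldn't create a rising curve, and your supposed result shows that enough active dye reaches the electrode. Benzoyl peroxide is a suitable coreactant for reduced rubrene in degassed acetonitrile.

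The other concern is labels reaching the final vial without being bound through virus. Beads of 10 µm settle at very roughly 0.2 mm per minute and could be trapped in the magnetic pellet, with each carrying a good deal of dye. Your blanks contain the same beads and undergo the same washes, though, so low blanks show that this carryover is small. To explain the trend, something else in the virus stock would have to link the two bead types in a dose-dependent way and survive washing. That is much less likely than antibody capture of a virion bearing many copies of its target, although shed viral antigen may contribute too.

If the trend holds across your three runs, you can conclude that the assay gives a reproducible, concentration-dependent response to the Zika preparation in buffer over the range tested, consistent with the intended bead sandwich. You can use the curve as a calibration for that stock and estimate a detection limit from the blank scatter and lowest concentrations. It measures captured antigen, whether infectious or not, and discrimination from other viruses or performance in clinical fluids would be separate claims.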